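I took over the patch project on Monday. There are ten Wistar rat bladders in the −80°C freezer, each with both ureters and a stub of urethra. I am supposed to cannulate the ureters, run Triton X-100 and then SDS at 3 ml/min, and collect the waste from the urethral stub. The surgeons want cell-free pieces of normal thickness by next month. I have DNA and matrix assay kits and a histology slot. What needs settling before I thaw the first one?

The exit needs changing. With only the urethra to drain it, the bladder will fill, and that buys no extra cleaning. I would expect double or triple the leftover DNA, a thinned wall, and heavy losses of collagen and glycosaminoglycans. So I will remove the apex before starting the pump and let the solutions cross the lumen and fall out unhindered, which should keep the matrix close to native. Any bulging or pooling means I unblock or enlarge the cut. If sections show nuclei in a thin wall, I will check drainage before adding SDS time.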